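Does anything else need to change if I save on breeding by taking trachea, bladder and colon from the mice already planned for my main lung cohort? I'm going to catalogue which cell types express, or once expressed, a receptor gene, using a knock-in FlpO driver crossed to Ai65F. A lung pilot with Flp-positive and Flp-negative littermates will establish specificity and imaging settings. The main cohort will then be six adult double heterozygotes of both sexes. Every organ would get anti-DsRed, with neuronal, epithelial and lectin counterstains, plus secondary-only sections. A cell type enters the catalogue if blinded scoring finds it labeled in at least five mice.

Trachea, bladder and colon from the same six mice will share the lung's genotype, age and history, so sharing animals costs nothing biologically. Permanent labeling after transient expression is also acceptable, since the catalogue explicitly includes cells that once expressed the receptor, with the usual understanding that descendants inherit the label.

What gives me pause is that specificity will be established in lung and then applied to three other organs. Colon brings mucus, bacteria and abundant immune cells, bladder has umbrella cells with autofluorescent granules and a surface prone to nonspecific staining, and trachea has glands and cartilage. A clean Flp-negative lung says little about any of those.

The secondary-only sections will reveal autofluorescence and secondary antibody binding in each organ, so those are covered. However, they omit anti-DsRed and cannot show whether it sticks to something unintended. They also come from Flp-positive animals, so they cannot distinguish true recombination from slight expression through the intact stop cassette. I expect Ai65F to be fairly tight, but its promoter's strength varies among cell types, and antibody amplification could make a faint leak visible in something like bladder smooth muscle.

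Would the scoring rule catch that? Requiring five of six mice removes sporadic labeling, but leak or off-target binding tied to a cell type would probably recur in all six. A blinded scorer would record it faithfully, and it would become a false entry. The risk may be modest, yet nothing in the main cohort reliably exposes it. For that I need fully stained tissue carrying the reporter without Flp, and the pilot can supply it with no extra breeding.

I would go ahead with the shared cohort and make one addition, collecting trachea, bladder and colon from the pilot's Flp-negative, Ai65F-positive littermates to stain, image and score blind alongside the main samples. If they are blank, the catalogue rule stands. If a cell type shows signal, I would count it only where labeling clearly exceeds that matched background, and otherwise list it as unresolved.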